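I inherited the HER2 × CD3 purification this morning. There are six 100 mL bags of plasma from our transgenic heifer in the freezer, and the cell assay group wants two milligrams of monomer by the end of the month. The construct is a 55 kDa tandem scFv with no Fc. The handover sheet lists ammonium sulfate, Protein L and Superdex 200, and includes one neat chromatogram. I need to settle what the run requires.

I can't trust that trace alone, because Protein L can carry along bovine IgG, albumin–product complexes and kappa chains. Having no Fc helps me here. I'll put the neutralized, buffer-exchanged eluate over Protein G, save the flow-through, and check IgG removal and product recovery by ELISA. The roughly 50 kDa kappa species can still follow my monomer through Superdex, so I'll silver-stain 500 ng per fraction on nonreducing 8% gels and see whether reduction drops that band to 25 kDa. After blotting for albumin, I'll pool only the cleanest monomer.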